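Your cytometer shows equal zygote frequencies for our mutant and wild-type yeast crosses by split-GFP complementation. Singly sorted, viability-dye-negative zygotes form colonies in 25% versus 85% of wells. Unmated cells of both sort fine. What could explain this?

My best bet is a defect after cell fusion, most likely in karyogamy. Split GFP reports cytoplasmic mixing, and dye exclusion only shows that the membrane was intact at sorting. A colony also needs the zygote to grow out, so fusion can be normal while recovery falls.

1. Nuclear fusion or the first division fails. Image differently coloured parental nuclear markers or DAPI in about 100 zygotes per cross. Persistently separate nuclei indicate failed karyogamy, while one nucleus with no bud suggests failure to resume the cell cycle. Karyogamy mutants often produce viable haploid buds, so this fits best if your wells select for diploids. In some yeasts, unfused nuclei may also stall outgrowth, so check the nuclei even if your wells are nonselective.
2. Mutant zygotes are unusually fragile during sorting. Wall remodelling could make them vulnerable even though unmated cells survive. Try a 100 or 130 µm nozzle at low pressure, collecting into rich medium with 1 M sorbitol.
3. The mutant gate contains more false zygotes, such as clumps or autofluorescent cells. Sort some onto a slide, and check the gate against a cross lacking one GFP half.

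The quickest discriminating test is to micromanipulate about 40 unsorted zygotes per cross onto YPD, alongside sorted ones. Inspect them after a few hours and the next day, then replica plate onto diploid selection. Rescue without sorting implicates the sorter, colonies with parental markers suggest failed karyogamy, and arrest or lysis in both groups indicates an intrinsic defect. If it is intrinsic, confirm that restoring the gene rescues it.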